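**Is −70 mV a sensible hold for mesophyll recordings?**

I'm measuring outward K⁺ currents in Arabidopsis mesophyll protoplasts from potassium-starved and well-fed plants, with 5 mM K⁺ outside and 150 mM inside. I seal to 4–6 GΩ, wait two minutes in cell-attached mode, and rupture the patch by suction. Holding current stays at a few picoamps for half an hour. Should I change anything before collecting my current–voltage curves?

**Best answer**

Your hold is fine. There is a case in which I would avoid it, namely when Arabidopsis leaf protoplasts slip into whole-cell mode before a gigaseal exists. Keeping those cells negative often leads to escalating inward current and cell loss. One laboratory's working solution is to let them settle at a 0 mV command and return there between pulses.

You, however, have several gigohms for two minutes before you deliberately break in. Your cells never pass through that unsealed whole-cell stage, and your steady baseline agrees with this.

So keep −70 mV, which is reasonably close to the K⁺ equilibrium potential and keeps the outward rectifier closed between sweeps. Allow the pipette solution to equilibrate, measure capacitance, and compensate series resistance. Apply your depolarizing steps, leaving enough time for the channels to close after each one. Correct for the junction potential, divide steady-state current by capacitance, and compare the curves from the two nutrient treatments. Monitor access and baseline throughout, as you would in any whole-cell experiment.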